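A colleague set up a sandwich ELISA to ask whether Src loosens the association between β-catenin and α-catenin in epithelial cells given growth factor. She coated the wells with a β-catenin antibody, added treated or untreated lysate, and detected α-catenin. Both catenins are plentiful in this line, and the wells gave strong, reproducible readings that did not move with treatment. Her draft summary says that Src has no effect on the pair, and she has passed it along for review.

The plate shows that the overall catenin pool is stable. To find out what happens on Src, she should coat the wells with an antibody against Src.

Her present capture antibody collects β-catenin whether or not the kinase is attached. The expected signal loss is roughly the fraction bound to Src multiplied by the proportion of those complexes that shed α-catenin. Were 1% bound, even complete loss would move the reading by only 1%, which is within ordinary variation between wells.

I recommend repeating the assay as follows.

1. Capture with an antibody that recognizes Src regardless of phosphorylation, so that both conditions are sampled fairly.
2. Check that β-catenin stays attached in the lysis and wash buffers, with phosphatase inhibitors present.
3. Estimate the bound fraction by dividing the share of input β-catenin captured by the share of Src captured. Washing makes this an underestimate. If a well holds too little, move to beads and milligrams of lysate.
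4. Detect Src, β-catenin and α-catenin in matched wells, each within its linear range. Include control IgG wells and confirm that input levels are steady.
5. Calculate α-catenin/β-catenin and β-catenin/Src. A drop in the first with no change in the second indicates altered composition. A parallel drop in both catenins means Src holds less complex.
6. Use β-catenin knockout lysate to check that α-catenin arrives through β-catenin, and treat cells with a Src inhibitor to test causation.
7. Run the original plate alongside to see whether the change is restricted to the Src-bound pool.

Support for this design comes mostly from one laboratory's semiquantitative Akt blots, so she should confirm the plate readings by blotting a Src pulldown. Very brief binding would defeat both formats. A lower ratio could also mean that Src favors β-catenin already lacking its partner, and it would not establish an effect on adhesion.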